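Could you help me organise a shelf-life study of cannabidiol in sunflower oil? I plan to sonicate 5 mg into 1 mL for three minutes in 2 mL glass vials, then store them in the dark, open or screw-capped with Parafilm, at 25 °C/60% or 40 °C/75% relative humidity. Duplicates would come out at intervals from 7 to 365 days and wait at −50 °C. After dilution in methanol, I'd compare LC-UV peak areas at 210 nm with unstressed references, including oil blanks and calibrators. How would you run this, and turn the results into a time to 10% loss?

Falling peak area should directly track cannabidiol loss. Prepare separate duplicate vials for each condition at days 7, 14, 30, 60, 90, 180, 270 and 365, and freeze day-zero references. Extract thoroughly into methanol, confirm recovery, and run alongside your blanks and calibrators. Plot ln(fraction remaining) against time for each condition. If it is linear with slope −k, time to 10% loss is 0.105/k. Otherwise, interpolate the 90% crossing.

Could evaporation from open vials concentrate the drug and hide degradation? That would require losing several percent of the oil, but its triglycerides are essentially non-volatile at 40 °C, even over a year. The direct reading holds for open and capped vials alike.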